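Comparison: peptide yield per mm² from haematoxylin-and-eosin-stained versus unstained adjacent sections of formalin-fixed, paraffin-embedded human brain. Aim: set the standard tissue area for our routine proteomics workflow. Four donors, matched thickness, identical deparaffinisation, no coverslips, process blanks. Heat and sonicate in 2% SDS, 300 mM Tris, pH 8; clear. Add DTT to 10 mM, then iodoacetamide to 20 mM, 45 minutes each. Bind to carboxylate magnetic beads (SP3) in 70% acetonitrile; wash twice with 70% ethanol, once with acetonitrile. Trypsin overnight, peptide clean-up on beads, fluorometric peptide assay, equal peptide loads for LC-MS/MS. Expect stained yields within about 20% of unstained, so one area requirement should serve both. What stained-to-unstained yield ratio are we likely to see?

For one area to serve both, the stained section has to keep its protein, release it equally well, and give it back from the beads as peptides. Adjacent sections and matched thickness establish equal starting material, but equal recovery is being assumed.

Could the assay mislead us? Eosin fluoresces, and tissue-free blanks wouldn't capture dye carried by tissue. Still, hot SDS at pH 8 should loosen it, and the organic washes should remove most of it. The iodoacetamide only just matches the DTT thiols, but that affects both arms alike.

But is that step really alike in both arms? If hot SDS releases the eosin, then only the stained proteins are reduced and alkylated in a dye solution. The beads clean things up afterwards, which protects the fluorescence reading but wouldn't necessarily undo a chemical change that had already happened.

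I couldn't get from there to a number, or even be sure of a loss, on principle alone. What the little experimental evidence there is shows is that this order can cost H&E tissue the bulk of its peptides, and that moving the protein wash ahead of DTT and iodoacetamide largely removes the penalty. Nuclear staining by itself doesn't behave that way, which points to eosin, although the chemistry hasn't been pinned down.

So I'd expect your stained yield to be less than half the unstained, and perhaps only about a fifth. You wouldn't notice from protein counts, because you load equal amounts of peptide.

I'd change the order before setting any area: capture on beads, wash, resuspend in 50 mM ammonium bicarbonate, and only then reduce and alkylate. Keep an aliquot of each lysate in the original order for comparison. If the peptide assay shows the reordered stained samples catching up, one area requirement can serve both.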